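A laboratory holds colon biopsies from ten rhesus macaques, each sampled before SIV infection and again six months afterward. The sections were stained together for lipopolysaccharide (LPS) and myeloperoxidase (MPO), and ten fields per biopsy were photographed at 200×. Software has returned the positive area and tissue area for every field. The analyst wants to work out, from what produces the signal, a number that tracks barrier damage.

Stained area grows with the amount of tissue photographed, so first define, for each marker, S = 100 × positive area / tissue area. Average S over the ten fields.

Some signal exists in health, reflecting ordinary uptake, retention and resident cells. Call that B. Injury admits more LPS and draws in MPO-positive cells, adding an amount D. Allowing for sampling error e, a simple model is S = B + D + e.

Subtracting one sample from another gives:

S₂ − S₁ = (B₂ − B₁) + (D₂ − D₁) + error.

The difference therefore tracks damage when the baselines match. They would not match between rhesus and African green monkeys, whose healthy, intact colons can stain like those of some chronically infected rhesus.

Here both samples come from the same rhesus, so the baseline term drops out and the ordinary paired comparison is right. Subtract each animal's first value from its second, then report the mean of the ten differences with a confidence interval. A consistent rise in both markers supports increased barrier damage.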